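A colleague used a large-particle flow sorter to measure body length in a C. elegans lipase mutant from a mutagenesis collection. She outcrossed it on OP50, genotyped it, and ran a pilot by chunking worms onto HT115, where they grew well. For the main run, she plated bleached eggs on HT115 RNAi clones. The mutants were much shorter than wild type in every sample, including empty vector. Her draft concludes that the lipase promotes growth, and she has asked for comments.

The data do not yet implicate the lipase. Short worms may simply be younger in stage, and a second mutation can severely delay development on HT115 while doing little on OP50. The pilot offers no reassurance, because chunking carries the old food along, and as little as 1% OP50 can ease such a defect. Outcrossing also tends to retain closely linked mutations.

She should compare several outcrossed homozygous lines with an independent lipase null, preferably made by CRISPR in her wild type. These lines, the original stock and wild type should all start as bleached eggs on OP50 and on pure empty-vector HT115. She should record time to mid-L4 in three replicates of more than 50 worms, watching for at least five days.

If the independent null develops on time, the background is the likely cause, and she should repeat the run with that null or a line matching it. If both alleles lag and a lipase transgene rescues them, her conclusion holds for this diet. The sorting time should be chosen afterward.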